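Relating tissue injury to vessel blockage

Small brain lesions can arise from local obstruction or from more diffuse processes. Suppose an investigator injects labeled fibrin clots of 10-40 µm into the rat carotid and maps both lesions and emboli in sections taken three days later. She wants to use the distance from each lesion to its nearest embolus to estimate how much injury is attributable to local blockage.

Map the clots within hours of injection, using additional rats. Such clots can disappear from vessels and parenchyma within one day, although they persist longer in mice. A clot-free lesion on day three may therefore still have been caused by blockage.

Because this timing rests on little evidence, check it at 0, 1, 3, 6 and 24 hours. Co-inject sparse, distinctly colored polystyrene microspheres, which last for days, to confirm delivery. Compare early regional clot densities with later lesion densities, and include microsphere-only controls, since these particles also obstruct vessels.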